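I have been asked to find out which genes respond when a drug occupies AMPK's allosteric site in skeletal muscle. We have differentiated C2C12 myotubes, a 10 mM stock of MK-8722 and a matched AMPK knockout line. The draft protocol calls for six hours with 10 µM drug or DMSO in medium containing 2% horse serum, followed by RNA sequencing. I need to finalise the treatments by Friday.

I should sequence at the lowest dose that strongly phosphorylates AMPK's substrates, probably 1 µM or less. At 10 µM, MK-8722 can impair respiration and raise AMP, so my gene list would mix allosteric effects with energy stress. The knockout won't sort that out, since both routes to activation need AMPK.

First I'll run 0.1, 0.3, 1, 2.5 and 10 µM for six hours in our horse serum medium, alongside DMSO and phenformin as a stress control. I'll blot for phospho-ACC, phospho-raptor and AMPK phospho-Thr172, then take the lowest dose with strong substrate bands and Thr172 near baseline. A climbing Thr172 band is a warning, though not proof, because the drug can also shield that site from phosphatases. Measuring oxygen consumption at my chosen dose will give me a separate check.

If there's no time for the pilot, I'll use 1 µM, diluting the stock tenfold in DMSO and then 1:1,000 into medium, for 0.1% DMSO. I won't add extra for serum binding I haven't measured. That fallback rests on short exposures in few cell types, so it may not hold for six hours.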